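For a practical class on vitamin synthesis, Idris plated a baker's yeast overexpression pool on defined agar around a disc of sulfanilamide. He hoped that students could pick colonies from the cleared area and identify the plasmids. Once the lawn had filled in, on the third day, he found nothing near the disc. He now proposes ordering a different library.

Reading plates once the lawn fills in is customary, but it times only the cells that meet little drug. Resistant cells near the disc may be partly inhibited and still invisible. With sulfonamides, E. coli mutants can need about a week, although two days generally suffices for other drug classes.

Before replacing the library, Idris should follow it for at least seven days beside empty-vector controls of the same age. The timing in yeast is uncertain, so he should count daily and score when the library's excess of colonies levels off. His present result is inconclusive.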